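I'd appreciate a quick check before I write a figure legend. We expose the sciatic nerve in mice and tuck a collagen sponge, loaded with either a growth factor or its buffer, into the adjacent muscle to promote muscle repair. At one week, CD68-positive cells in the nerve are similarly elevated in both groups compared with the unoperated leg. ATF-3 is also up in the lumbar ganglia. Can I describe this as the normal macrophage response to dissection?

That legend would credit dissection with cells your implant may have attracted. Even with only buffer in it, collagen sponge can bring macrophages into neural tissue nearby, apparently without contact. ATF-3 offers no reassurance, since an operation without a sponge can raise it equally and leave fewer macrophages.

Add mice with identical dissection and nothing implanted, alongside both sponge groups. Stain ganglia for ATF-3 around day 1, and count CD68-positive cells per area in nerve and ganglion around day 7. Subtract the unoperated baseline from dissection alone to estimate surgery's share. Subtract dissection alone from buffer sponge for the implant's share, and buffer sponge from loaded sponge for the growth factor's. Matching ATF-3 with extra macrophages in implanted mice would show that dissection is an incomplete explanation.

Support for this comes from sparse rat spine data, so that comparison is also your check that it applies in a mouse thigh. Meanwhile, write: "Macrophages increased in both implanted groups, with no detectable growth factor effect. The buffer-soaked sponge probably contributed, but could not be distinguished from dissection."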